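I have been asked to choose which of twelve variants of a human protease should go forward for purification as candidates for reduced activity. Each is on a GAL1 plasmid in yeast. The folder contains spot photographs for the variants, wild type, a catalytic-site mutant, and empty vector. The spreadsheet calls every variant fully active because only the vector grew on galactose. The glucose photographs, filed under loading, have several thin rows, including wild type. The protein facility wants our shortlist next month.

I cannot shortlist anything until the assay separates wild type from the catalytic mutant. Galactose does not, so those spreadsheet calls are unsupported. Massive induction can make slight residual activity sufficient to block growth. Meanwhile, the trickle of expression on glucose can be enough for a potent wild type to inhibit. Those thin rows may hold the ranking I need.

1. I will make fresh transformants, note scarce or tiny colonies, and take several independent isolates per construct. They will stay in selective glucose medium, because raffinose could enrich suppressors.
2. I will bring every culture to an OD600 of 1.0 and dilute in fivefold steps. These matched densities and replicate isolates must vouch for loading, since glucose growth cannot.
3. I will place 4 µL spots on selective glucose and galactose, with all three controls on each plate, and allow three to five days at 30°C.
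4. I will read the glucose controls first. If wild type lags behind the vector and the catalytic mutant grows, I will score variants there. If both grow normally, I will turn to galactose, moving to a titratable promoter if both fail on it. If both fail on glucose, I need fewer plasmid copies or a weaker promoter.
5. Under the condition that separates the controls, I will count how many steps further each variant grows than wild type. A gain of k steps is about 5^k-fold in growth, which is not a ratio of enzyme rates.
6. I will blot after brief induction, since missing protein would also relieve inhibition. Variants that are expressed and reproducibly outgrow wild type make the shortlist.

Support for this pattern comes from a narrow group of glycosyltransferases, so my protease may differ. I will request wild type and the catalytic mutant too, and measure their activity in vitro. The mutant's effect on galactose could still be noncatalytic.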